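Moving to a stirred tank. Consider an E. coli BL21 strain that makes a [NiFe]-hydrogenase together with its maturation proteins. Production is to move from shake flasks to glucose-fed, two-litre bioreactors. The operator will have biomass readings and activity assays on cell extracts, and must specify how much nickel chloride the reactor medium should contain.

Run triplicate cultures at 0, 1, 25, 100 and 500 µM NiCl2 under the reactor's own medium and induction conditions, recording final optical density and specific activity. An imported dose can sacrifice activity, because optima differ between laboratories for unexplained reasons. Cupriavidus necator soluble hydrogenase needs just 1 µM in M9 autoinduction, and 25–100 µM is useless or harmful. Its IPTG-induced regulatory hydrogenase, on limited evidence, benefits up to 100 µM. Do not assume that 1 µM will supply a bioreactor. Specify the lowest concentration that delivers full activity with acceptable growth.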